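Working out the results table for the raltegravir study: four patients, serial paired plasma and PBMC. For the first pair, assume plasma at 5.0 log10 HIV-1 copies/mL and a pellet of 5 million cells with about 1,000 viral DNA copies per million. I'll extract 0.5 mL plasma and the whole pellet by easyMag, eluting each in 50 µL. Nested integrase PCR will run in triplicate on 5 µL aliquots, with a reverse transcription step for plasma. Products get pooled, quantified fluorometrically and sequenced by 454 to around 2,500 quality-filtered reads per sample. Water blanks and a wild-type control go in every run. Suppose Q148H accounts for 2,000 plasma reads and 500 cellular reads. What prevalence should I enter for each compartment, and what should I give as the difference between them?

Enter Q148H as 80% in plasma (2,000/2,500) and 20% in PBMC DNA (500/2,500), a difference of 60 percentage points.

Read fractions could mislead if only a handful of templates entered the PCR, but input here is ample. The triplicates use 30% of each eluate, nominally 15,000 of 50,000 plasma RNA copies and 1,500 of 5,000 cellular viral DNA copies. Combining template and read sampling gives rough 95% margins of ±2 points for plasma, ±3 for cells and ±3 for the difference. Even losing 90% of templates in extraction and amplification would widen the last only to roughly ±7 points, leaving the plasma excess clear.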